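In wide-field voltage imaging of mouse cortical slices under lamp or LED light, Archon1 recordings fade faster than those of three other indicators, in at least one setup. They lose about 4.5% of their brightness in 3 seconds, against 2% for ArcLightD and about 1% for chi-VSFP or the dye di-4-ANEPPS. It is tempting to judge drift from an indicator's photostability in laser-lit single cells, but whether that carries over is unproven. Relying on it could leave you unprepared for drift larger than your signal.

**Does this apply to my rig?**

It holds for acute slices imaged at about 1 kHz, with Archon1 excited near 605 nm through filters not optimized for it. These recordings also start about 40% dimmer than the others. Several percent of drift is not general to lamp or LED light, although all four indicators show some. With lasers, other filters, longer sweeps or live animals, measure drift before assuming it is small.

**Is the indicator bleaching?**

That is possible but unproven. Fading tissue autofluorescence or a drifting light source could also lower the baseline.

**Should I avoid Archon1?**

Drift alone is no reason to. Its population responses to a brief, rapid burst of shocks vary widely but average about 2%, roughly five times those of chi-VSFP. Each of these two indicators drifts by about twice its own average response in 3 seconds. ArcLightD does somewhat better, although its drift also exceeds its response.

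**What should I do by default?**

Record an unstimulated sweep of the same duration, in the same field, at the same illumination. Report its starting brightness and its absolute and percentage loss, then subtract it from the stimulated sweep. This costs extra exposure and is workable, though not known to be better than subtracting a fitted exponential. Both methods, like high-pass filtering, leave small, slow signals uncertain with all four indicators, so a flat corrected trace does not rule one out.

**How do I know whether the correction is enough?**

Record a second unstimulated sweep and process it exactly as you would a stimulated one. Whatever remains estimates your correction error, but not distortion from slow indicator decay or stimulus-evoked changes in the tissue's own optical properties. If the remainder is much smaller than the feature you care about, keep your settings and correct routinely. If it is similar or larger, do not interpret that feature as a voltage change without confirming it electrically.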